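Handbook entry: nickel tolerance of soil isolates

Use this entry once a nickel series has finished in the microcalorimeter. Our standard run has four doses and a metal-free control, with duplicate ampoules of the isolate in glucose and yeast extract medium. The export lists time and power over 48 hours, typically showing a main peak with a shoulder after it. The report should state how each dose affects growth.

The shoulder suggests a second metabolic phase, which nickel may alter even when early growth looks normal.

1. Plot power P against its running integral H. This removes delays and helps phases line up across doses.

2. Separate the main peak and shoulder into consecutive segments, because their sensitivities may differ. Never restart H at zero. Omit transitions and stress tails, which the model does not describe.

3. Fit P = r0·H·(H0 − H)/(H0 − H + Hf) to each segment, with H0 as the heat at exhaustion. This distinguishes maximal rate r0 from half-saturation constant Hf, whose changes can cancel in the initial slope.

4. Look for a residual standard deviation below about 1.5% of peak power, and refit over different ranges to expose unstable estimates. Leave phases peaking before H0/2 unfitted, since the equation cannot represent them.

5. Report x = Hf,control/(Hf,control + Hf,dose) and y = x·r0,dose/r0,control for both phases. Distance from (0.5, 0.5) shows effect strength, including compensation that y alone would miss.

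6. Describe falling x as reduced apparent affinity, because a fit cannot establish a mechanism.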